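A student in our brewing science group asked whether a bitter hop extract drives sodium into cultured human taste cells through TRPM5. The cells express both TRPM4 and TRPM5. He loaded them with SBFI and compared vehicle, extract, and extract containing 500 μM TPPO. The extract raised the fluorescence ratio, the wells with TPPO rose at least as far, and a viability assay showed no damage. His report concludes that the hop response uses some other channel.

Most people would reach for a blocker first, as he did, and expect the signal to shrink if the channel matters. That reasoning breaks down when the drug raises the signal itself. In HGT-1 gastric cells, 500 μM TPPO is about as strong an SBFI stimulus as 3 mM caffeine, and the mixture yields around double the rise. Yet caffeine loses most of its effect there after TRPM5 knockdown. Viability tests do not flag the problem.

This behavior is known from just one line at one dose, and its cause is unproven. His taste cells may differ, but without TPPO-only wells he cannot tell. Nicotine can lower resting sodium, and the TRPM4 blocker 9-phenanthrol shares part of SBFI's spectrum, so I recommended rebuilding the experiment around knockdown.

1. Silence each channel in its own culture, keep mock and non-targeting controls, and confirm the transcript loss by qPCR.
2. Expose all groups to both vehicle and extract, in six wells per condition, on at least four independent occasions. Check the extract's own fluorescence in dye-free wells.
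3. Record the 340/380 nm excitation ratio, R, at 500 nm emission every five minutes, and compare at 30 minutes.
4. Express each response as R(extract)/R(vehicle) − 1. Inhibition is 1 − response(knockdown)/response(control), and a repeatable reduction supports that channel's involvement.
5. Make sure that the rise needs sodium in the buffer and does not appear with a stimulus acting through another pathway. Elemental mass spectrometry can provide further confirmation.
6. If TPPO is still wanted, titrate it alone to find a dose that leaves resting cells unchanged. Run vehicle, extract, TPPO and the mixture, then compare mixture minus TPPO with extract minus vehicle. If every dose shifts the baseline, rely on knockdown. A TPPO effect that survives silencing suggests another target.

Until then, his report should say that TRPM5 involvement is unresolved.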